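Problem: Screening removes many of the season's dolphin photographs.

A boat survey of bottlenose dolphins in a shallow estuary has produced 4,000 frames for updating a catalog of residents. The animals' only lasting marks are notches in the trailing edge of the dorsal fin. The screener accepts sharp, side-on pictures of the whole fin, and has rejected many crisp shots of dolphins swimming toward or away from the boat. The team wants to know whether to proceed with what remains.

Keep the side-on rule and match the photographs that passed. A large reject pile does not in itself mean that screening has failed.

The rule does lose evidence when animals are recognized by sunken body scars, such as healed cookiecutter shark bites. Those hollows can show better from an angle, probably because shading reveals their depth. Your dolphins are recognized only by fin notches. When a fin turns away from the camera, its outline is foreshortened and notches change shape or disappear, however crisp the picture is.

To screen consistently, add four scores:

1. Score focus as 1 for excellent, 4 for moderate, or 9 for poor.
2. Score contrast as 1 for ideal, 3 for reasonable, or 9 for poor.
3. Score angle as 1 for perpendicular, 2 for slight, or 9 for oblique.
4. Score fin visibility as 1 for complete or 8 for obstructed.

Set aside frames totaling 12 or more. Compare each dolphin's best remaining picture with the catalog, and have two examiners agree on every match.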